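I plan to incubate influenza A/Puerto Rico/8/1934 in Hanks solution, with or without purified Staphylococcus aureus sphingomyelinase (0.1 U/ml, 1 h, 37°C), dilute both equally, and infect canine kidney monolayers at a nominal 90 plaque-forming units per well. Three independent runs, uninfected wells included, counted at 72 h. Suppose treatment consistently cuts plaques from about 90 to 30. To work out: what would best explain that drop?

I start with what the enzyme can reach. Influenza takes its envelope from the host plasma membrane, so its outer leaflet contains plenty of sphingomyelin. An hour with sphingomyelinase should convert some of that to ceramide, changing lipid packing and cholesterol interactions in a membrane that has to stay intact and then fuse. Both samples spend the same hour at 37°C, so ordinary thermal decay is already accounted for.

Could the enzyme be acting on the cells instead? It travels with the inoculum, so I have to consider that. But reaching 90 plaque-forming units from a typical stock takes a dilution of roughly ten thousandfold or more. If most of that follows treatment, the cells see around 0.00001 U/ml during adsorption, which is very unlikely to block two thirds of infections. I would take carryover seriously only if the virus were nearly at working strength before treatment. Adding enzyme to control virus at its final diluted concentration, just before plating, would test this.

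I also wonder about clumping, since several virions stuck together make one plaque. Ceramide could make envelopes stickier, but the average infectious unit would have to contain about three formerly separate infectious particles and survive dilution and mixing. I can't exclude that from counts alone, although I have no particular reason to favour it, and it would still be a consequence of altering the envelope.

My best explanation is that hydrolysis of envelope sphingomyelin has reduced the infectivity of the virus by about two thirds. The defect most likely lies in particle integrity, attachment or entry, because progeny within each plaque get fresh envelopes from untreated cells. I would therefore expect fewer plaques of roughly normal size. The counts would not tell me which early step fails, or whether losing sphingomyelin or gaining ceramide does the damage.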